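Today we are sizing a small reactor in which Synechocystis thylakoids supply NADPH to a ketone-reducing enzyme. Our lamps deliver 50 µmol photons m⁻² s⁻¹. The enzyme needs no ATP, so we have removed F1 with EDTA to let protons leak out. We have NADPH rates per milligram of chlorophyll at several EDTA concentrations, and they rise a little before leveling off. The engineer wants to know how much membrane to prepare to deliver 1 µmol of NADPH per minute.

Add purified phycobilisomes back to the membranes before you choose a design rate. EDTA removes these antennae along with F1, so under our dim lamps, lost light capture cancels much of the benefit. Expect stripping alone to gain about a third, and stripping with restoration to roughly double output. Design from the plateau and you will prepare about half again as much membrane as necessary.

Purify the antennae ahead of time in 0.8 M potassium phosphate, pH 7.0, at 20 °C. Give the lysate 30 minutes in 2% Triton X-100, clarify it, and run a 0.25–2 M sucrose step gradient at 150,000 × g for 16 hours. Take the blue band between 0.75 and 1.0 M. In mg/mL, phycocyanin is (A615 − 0.474 × A652)/5.34 and allophycocyanin is (A652 − 0.208 × A615)/5.09.

Now suspend your membranes at 20 µg chlorophyll/mL in 10 mM sodium phosphate, pH 7.5, with 5% sucrose, 5% betaine and 5 mM ascorbate. Add 10 mM EDTA for an hour at 4 °C, then sonicate on ice in six 30-second rounds at 50% duty. Wash twice at 150,000 × g for an hour, switching from EDTA to 10 mM MgCl₂.

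Reconstitute your controls too. Each milliliter gets membranes containing 5 µg chlorophyll and antennae containing about 18 µg phycocyanin and 9 µg allophycocyanin. After 20 dark minutes at room temperature, pellet them.

Follow A340 against a dark control at 30 °C, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. Raise the antenna dose until nothing more is gained, and blot for F1 and phycobiliproteins. You should approach reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP.

Finally, divide demand by your rate. At 100 nmol per minute per mg, you would need 10 mg of chlorophyll. That ballpark rests on one strain at one intensity, so measure yours under reactor lighting.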